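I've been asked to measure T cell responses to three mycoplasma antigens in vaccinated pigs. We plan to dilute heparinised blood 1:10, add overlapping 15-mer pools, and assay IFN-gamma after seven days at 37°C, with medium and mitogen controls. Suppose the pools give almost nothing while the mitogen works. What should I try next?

Before blaming the antigens, I notice that something I need intact will sit for a long time among active enzymes. A mixture goes on reacting until someone stops it, so its final contents can differ greatly from what went in. Cloners meet this when they cool a reaction to digest spare primers: the polymerase Dpo4, still working, can extend those primers into duplexes that resist digestion.

My unattended enzymes would be plasma proteases. If they cut up the peptides early, proliferating T cells would lose their stimulus, and I might dismiss a good vaccine response. The mitogen wouldn't warn me.

In human blood, pools that work overnight can give little IFN-gamma at a week, probably through degradation, while whole proteins still work. Laboratories disagree about this, and for pigs it's only my suspicion. So I'll try recombinant protein next, starting at 5 µg/mL with endotoxin below about 0.1 EU/mL in the well. I'll first run a known antigen in both forms, overnight and for seven days, in vaccinated and unexposed pigs. If its peptides work only overnight, I'll keep pools for short assays and use protein for the week.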